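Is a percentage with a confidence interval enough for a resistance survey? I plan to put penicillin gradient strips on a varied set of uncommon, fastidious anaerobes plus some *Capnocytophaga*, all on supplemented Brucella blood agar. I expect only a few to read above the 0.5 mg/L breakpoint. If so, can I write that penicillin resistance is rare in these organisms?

Not yet. In a mix like yours, strips miss about half of the penicillin resistance that agar dilution detects, and your interval will not account for that bias. Treat the strip percentage as a probable underestimate. Don't simply double it, because the gap varies by genus.

Retest the isolates that read susceptible by agar dilution, the accepted reference, at the same breakpoint. Rechecking just the resistant few cannot uncover anything you missed. Report the rate after retesting, say how you obtained it, and base any claim of rarity on that number.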